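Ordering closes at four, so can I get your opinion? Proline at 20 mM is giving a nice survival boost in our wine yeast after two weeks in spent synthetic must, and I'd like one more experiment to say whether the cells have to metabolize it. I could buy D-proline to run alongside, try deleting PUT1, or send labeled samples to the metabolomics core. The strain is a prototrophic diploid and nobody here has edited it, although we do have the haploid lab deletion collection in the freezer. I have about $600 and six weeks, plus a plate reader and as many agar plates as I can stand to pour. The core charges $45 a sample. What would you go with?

I'd use the put1 deletion already in your freezer and skip D-proline, whose different uptake makes a negative result ambiguous and which may not be inert at 20 mM. Labeling would show metabolism without showing that it's required.

1. Verify the mutant, which should fail to grow on proline as its nitrogen source, keeping auxotrophic supplements minimal.
2. Age mutant and parent with 0, 5 and 20 mM proline, using four cultures each in the same spent must with their required supplements. The lower dose checks whether a second effect at 20 mM hides a need for catabolism. Count colonies on days 0, 3, 7 and 14, since lab strains may die sooner.

If both benefit, catabolism is dispensable at that dose in that background. If only the parent does, it's probably required. Match your original aeration, because Put1 needs oxygen.

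Order nothing today. If the parent doesn't respond, put the money toward CRISPR deletion of both wine strain copies.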